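To someone designing bacterial circuits, flooding a promoter with repressor sounds like a sure way to silence it. T7 promoters nevertheless go on producing, and more so when polymerase is abundant, possibly because it gains brief access after DNA is copied.

Speech researchers meet a similar shortfall. Software instructed to remove all variation from the vowels that speakers hear themselves say can leave much of it, probably because tracking and filtering are imperfect. In both fields, full suppression on paper is partial in practice.

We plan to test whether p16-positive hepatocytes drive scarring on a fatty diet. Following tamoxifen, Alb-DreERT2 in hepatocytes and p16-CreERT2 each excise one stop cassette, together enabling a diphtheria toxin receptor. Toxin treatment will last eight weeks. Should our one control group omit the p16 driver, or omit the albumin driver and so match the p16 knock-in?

This plan also needs suppression to be total, and any shortfall grows with the material being suppressed. The last cassette acts as the repressor does, but across an entire lineage. Toxin can cause fibrosis without the p16 driver in chemically injured liver, probably through leak, and the same should be suspected here. Controls without Dre would be spared, so a real benefit could disappear.

Choose the first option, Alb-DreERT2 plus the receptor allele, with both tamoxifen and toxin. Because eight weeks is a long course, pilot it in that genotype on normal chow, with and without toxin. Measure liver enzymes, cell death and collagen, then use the shortest effective course.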